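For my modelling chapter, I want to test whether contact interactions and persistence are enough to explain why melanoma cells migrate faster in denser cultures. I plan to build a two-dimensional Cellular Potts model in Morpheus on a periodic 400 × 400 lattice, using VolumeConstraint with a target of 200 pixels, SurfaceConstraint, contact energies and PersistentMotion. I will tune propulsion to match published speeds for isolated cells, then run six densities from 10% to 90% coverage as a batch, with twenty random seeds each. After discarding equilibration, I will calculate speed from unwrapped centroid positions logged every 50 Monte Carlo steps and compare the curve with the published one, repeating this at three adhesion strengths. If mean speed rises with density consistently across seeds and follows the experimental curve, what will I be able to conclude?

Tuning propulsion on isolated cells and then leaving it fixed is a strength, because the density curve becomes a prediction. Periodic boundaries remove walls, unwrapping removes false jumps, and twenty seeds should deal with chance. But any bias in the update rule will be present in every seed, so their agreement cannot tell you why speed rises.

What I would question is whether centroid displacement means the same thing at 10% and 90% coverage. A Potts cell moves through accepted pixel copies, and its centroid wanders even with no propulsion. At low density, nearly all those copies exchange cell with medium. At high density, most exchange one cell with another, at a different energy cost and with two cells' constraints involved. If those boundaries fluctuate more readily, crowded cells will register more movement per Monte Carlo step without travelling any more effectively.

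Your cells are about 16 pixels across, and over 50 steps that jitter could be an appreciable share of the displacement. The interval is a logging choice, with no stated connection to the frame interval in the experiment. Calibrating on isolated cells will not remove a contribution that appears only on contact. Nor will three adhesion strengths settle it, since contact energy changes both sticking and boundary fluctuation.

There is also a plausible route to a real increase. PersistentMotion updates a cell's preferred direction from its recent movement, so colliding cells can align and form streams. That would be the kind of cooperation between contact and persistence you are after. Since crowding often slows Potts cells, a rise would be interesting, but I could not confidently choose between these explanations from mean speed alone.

Both explanations also assume that each centroid belongs to one whole cell. Does anything in your model guarantee that? VolumeConstraint controls the pixel count and SurfaceConstraint puts a price on extra boundary, but propulsion may be strong enough to pay that price. Crowded cells could then fragment and pass through one another, escaping the obstruction that ought to slow them. Isolated cells have nobody to pass through, so your calibration would look normal. Measuring over longer intervals would deal with jitter, yet leave this artefact in place.

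I would draw no conclusion about sufficiency until you have rerun all six densities at each adhesion strength with ConnectivityConstraint added. Watch dense runs from both versions with each cell coloured separately, to see whether cells stay whole. Since the constraint rejects some moves, recheck the isolated cell speed too. A rise that disappears or becomes a decline once fragmentation stops should be reported as an artefact. Only if the match survives in intact cells can you write that these ingredients suffice to reproduce the curve.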